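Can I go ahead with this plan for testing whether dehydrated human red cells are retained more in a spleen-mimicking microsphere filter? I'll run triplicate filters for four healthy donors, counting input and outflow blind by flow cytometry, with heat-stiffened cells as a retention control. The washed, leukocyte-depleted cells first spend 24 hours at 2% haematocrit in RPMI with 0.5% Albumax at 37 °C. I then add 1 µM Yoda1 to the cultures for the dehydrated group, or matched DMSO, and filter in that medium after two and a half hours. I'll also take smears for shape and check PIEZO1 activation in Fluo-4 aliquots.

Yoda1 dehydrates red cells by admitting calcium through PIEZO1, which opens the Gardos channel and lets potassium, chloride and water leave. RPMI supplies roughly 0.4 mM calcium and only about 5 mM potassium, so both necessary gradients are present. Filtering in the same medium avoids a wash that would remove the agonist. Starvation during the preincubation is unlikely, because leukocyte-depleted cells at 2% haematocrit use little of the available glucose in a day, and the DMSO group shares any ageing in culture.

The less certain step is how much water the cells will have lost at two and a half hours. Albumax may bind some of the hydrophobic Yoda1, and PIEZO1 also admits sodium, which can partly offset potassium loss. Neither makes failure inevitable, but the planned readouts would not reveal the net result. Fluo-4 reports calcium entry, while smears can show echinocytes with or without much shrinkage. Unchanged retention could therefore mean either that dehydrated cells pass freely or that the cells had barely dehydrated.

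The filtration comparison itself is well controlled. Heat-stiffened cells show that the beads can retain poorly deformable cells, blind input and outflow counts limit bias, and each donor provides a matched comparison, giving four biological replicates. Calcium can also alter shape and membrane properties, so any extra retention will describe Yoda1-dehydrated cells without proving that water loss alone is responsible.

Go ahead with one addition: measure mean cell haemoglobin concentration, from haemoglobin and spun haematocrit on concentrated aliquots, in treated and DMSO cells when filtration is due. If it has clearly risen with Yoda1, filter as planned. If it has not, adjust the exposure time or dose on the first donor until it does, then use that condition for all four.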